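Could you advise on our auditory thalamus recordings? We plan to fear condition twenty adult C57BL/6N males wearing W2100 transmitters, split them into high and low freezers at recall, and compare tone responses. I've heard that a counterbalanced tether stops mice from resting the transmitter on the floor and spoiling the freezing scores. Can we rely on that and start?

Unsupported, that transmitter leaves such males propping their heads, so rest and freezing look alike. Counterbalancing is worth trying, but it may not cure this. Film three or four implanted, unconditioned mice from the side, for full chamber sessions with the supported transmitter and without it, in counterbalanced order. Compare propping and immobility. A separate cohort cannot rank your recorded mice, so commit to the split only if posture and mobility are normal. Otherwise, drop it, analyze tones against baseline, and measure freezing in transmitter-free mice given the same protocol.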